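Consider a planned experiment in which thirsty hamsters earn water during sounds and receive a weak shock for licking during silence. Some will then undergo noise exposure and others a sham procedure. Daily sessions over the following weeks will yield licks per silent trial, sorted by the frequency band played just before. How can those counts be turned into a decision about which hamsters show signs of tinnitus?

Start with what produces a count. An animal may lick in silence because it perceives sound or because its learned restraint has weakened. As rough bookkeeping, for each band:

Later score = baseline + change from testing conditions + change from exposure.

A baseline cutoff assumes that the middle term is negligible. Shams lack the last term, so they reveal the middle one, provided they share the training, shock schedule and timetable.

That middle term can matter. On sparse evidence, sham rats cross the cutoff in shock-free sessions a week or more apart. Missing shock or missing practice could be responsible. With daily testing and mild, capped, intermittent shock, shams stay within it, while many exposed rats keep licking for weeks. Removing punishment is therefore unnecessary to preserve their signal.

So retain the lowest current that breaks spout contact, on at most half of silent licks, up to ten per session. This is established in adult male rats exposed awake in both ears, so check your hamster shams. Use the baseline cutoff if they stay within it, and otherwise use their time-matched range.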